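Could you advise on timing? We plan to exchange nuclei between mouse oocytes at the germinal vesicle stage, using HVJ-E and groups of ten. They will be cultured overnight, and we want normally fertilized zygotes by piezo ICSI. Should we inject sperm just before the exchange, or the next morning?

Most people would worry about the zona hardening overnight, but your injection bypasses it. A subtler issue is the wait after manipulation, because handling can change how cells meet their next stimulus. T cells digested out of the brain's outer membrane, for example, reportedly survive stimulation poorly, possibly because they are already stressed.

In metaphase II oocytes, spindle transfer can release the arrest that sperm should release, so injecting first can help. Findings differ among labs, and anyone working at that stage should compare both orders.

That problem requires an egg already awaiting fertilization. Yours will be in prophase I, and must mature before they can respond properly to sperm. Exchange the nuclei, mature overnight, and inject those with a first polar body in the morning, as usual.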